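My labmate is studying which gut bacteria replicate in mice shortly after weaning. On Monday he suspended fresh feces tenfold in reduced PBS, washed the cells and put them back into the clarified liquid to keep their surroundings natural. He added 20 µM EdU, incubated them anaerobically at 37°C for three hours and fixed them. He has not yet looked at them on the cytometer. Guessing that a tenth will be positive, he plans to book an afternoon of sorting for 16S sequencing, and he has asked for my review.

Repeat the incubation with fresh cells in a 1:1 mixture of the supernatant and reduced brain heart infusion broth with hemin. Monday's tubes probably contain almost no labeled cells. Tenfold-diluted supernatant seems unable to support replication, although the cause is unproven, and extra hours of sorting cannot collect a signal that is missing. Half broth retains some fecal material while labeling about as well as broth alone.

He can keep the same EdU dose, time and temperature. He should add a pure-broth tube, because the ratio rests on one laboratory's experience with healthy mice. If only that tube labels, the medium is the likely fault.

He should also replace the guessed tenth with a measurement. After dye-clicking and DNA staining, he should take positives over all stained cells and subtract the value for a clicked no-EdU tube. Sorting time is then the desired cell count divided by the product of that fraction, event rate and recovery.

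His conclusions must concern replication potential in the mixture, because broth can stimulate cells that were idle in the gut.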